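A small average slowing, when a practised key sequence is swapped for another, could easily be read as weak learning. But people start adjusting within a few repeats, so the block mean probably blurs a sharper initial stumble. I should remember that an effect concentrated in one portion of the data shrinks when spread over all of it.

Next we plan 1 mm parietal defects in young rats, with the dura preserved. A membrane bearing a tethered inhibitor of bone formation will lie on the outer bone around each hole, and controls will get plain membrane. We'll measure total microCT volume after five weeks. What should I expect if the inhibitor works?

Again the effect occupies one portion of what gets measured. The outer surface is my first few repeats, and the deeper tissue is the rest of the block. I'd predict only a slight drop, which could pass for a failed inhibitor.

Mice show the danger: some 60% of their new parietal bone forms along the dura, largely beyond SMA-CreERT2's reach, so pooled scans can miss that driver's knockouts. Whether young rats divide their repair similarly needs a pilot. I'll keep both surfaces intact, use the cement line to exclude old bone, and trace outer, edge and dural growth separately. The outer area, where our treatment acts, will be the primary endpoint.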